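A label that can move on its own will eventually mark places its carrier never went. That's what I take from today's reading on PET. Transplanted cells are loaded with a radioactive metal, some die, and the freed metal collects in the skeleton. The scanner faithfully locates it, and the investigator overestimates how many cells settled there. Adding animals would only reproduce the error.

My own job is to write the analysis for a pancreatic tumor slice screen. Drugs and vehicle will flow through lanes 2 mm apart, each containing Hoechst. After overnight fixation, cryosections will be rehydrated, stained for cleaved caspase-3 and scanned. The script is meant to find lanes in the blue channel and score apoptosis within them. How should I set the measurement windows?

The script would be treating a label's final position as its carrier's history. Hoechst is my radioactive metal, the drug stream is its carrier, and nuclei between lanes are the skeleton. If they collect dye during processing, my windows will take in barely treated tissue and understate each drug's effect. I might find no lanes at all.

I'd have guessed that fixation prevents this, but Hoechst can come through fixing and cutting still in bands, and then spread to all nuclei when the slide is wetted. The cause is probably unbound dye entering dead cells, though that is untested. No threshold will recover the lost map.

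So the script needs two inputs. I'll request a scan of each air-dried section before any buffer or mountant, and another after staining. I'll register them on edges and holes, never on caspase signal, and take lane centers from the dry scan. Around those centers I'll place strips of equal width and depth, and compare stained area per tissue area between drug and vehicle.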